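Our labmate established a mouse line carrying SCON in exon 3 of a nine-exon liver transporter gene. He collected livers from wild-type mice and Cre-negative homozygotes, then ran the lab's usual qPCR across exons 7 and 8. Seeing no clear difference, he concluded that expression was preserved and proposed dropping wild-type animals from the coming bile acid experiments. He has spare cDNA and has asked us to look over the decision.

A signal at exons 7 and 8 comes from every transcript containing that junction, whatever happened upstream. SCON's donor can join exon 4 directly, discarding the part of exon 3 beyond the insertion, called B. Where this occurs, some messages lose B without Cre and essentially all do with it. His result could therefore conceal a weakened allele.

He should use the spare cDNA to quantify the junction between B and exon 4. For both assays, he should subtract the reference Ct, subtract the wild-type mean of that difference to get ΔΔCt, and report 100 × 2^(−ΔΔCt). A lower percentage at the B junction points to skipping. RT-PCR from exon 2 to several later exons, with minor bands sequenced, can confirm it. Recombined livers need the same tests.

He should also verify that losing B shifts the frame and creates an early stop, and move the insertion if it does not. Some artificial introns appear harmless, and nobody knows how common skipping is. Until he has checked this line, the wild-type group should stay.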